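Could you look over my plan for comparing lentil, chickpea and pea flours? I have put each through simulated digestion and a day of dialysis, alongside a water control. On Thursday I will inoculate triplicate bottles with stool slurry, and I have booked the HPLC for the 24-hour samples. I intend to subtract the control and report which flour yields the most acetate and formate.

Add a sample from every bottle immediately after inoculation, centrifuge it promptly and freeze the supernatant. Flour digests can retain acids despite dialysis, and your water control cannot account for them. Formate could finish above the control even though it started higher still and fell.

For each acid, subtract each bottle's starting concentration from its final one. Then subtract the mean change in the controls, and compare flours on that net effect. Measure all three baselines separately, because similar legumes need not bring in similar amounts of acid.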